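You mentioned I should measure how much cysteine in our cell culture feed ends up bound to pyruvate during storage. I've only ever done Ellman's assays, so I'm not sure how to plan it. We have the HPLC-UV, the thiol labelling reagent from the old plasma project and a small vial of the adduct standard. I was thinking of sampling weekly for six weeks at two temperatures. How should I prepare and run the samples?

I'd measure cysteine by labelling and HPLC, and estimate the bound fraction against feed made without pyruvate. The adduct has no free thiol but can release cysteine, so test your preparation first.

1. Run fresh adduct standard through steps 3 to 5. It should give little cysteine. Keep the remainder dry and frozen.
2. Store both feeds in the dark at 4 °C and room temperature, with three full, sealed tubes per time point. Include days zero and one, since binding may be quick.
3. Dilute to about 50 µM cysteine and immediately split. Label one portion directly for free cysteine. Give the other 1 mM TCEP for ten minutes first, to include oxidised cysteine.
4. Follow the plasma protocol's labelling pH and timing, with reagent in excess over thiol plus TCEP.
5. Run that day using the plasma HPLC method, with fresh 5 to 100 µM standards.

The difference between the TCEP-treated feeds estimates the adduct. Pyruvate also scavenges peroxide, so comparing free cysteine alone would mislead.

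If your reagent is CMQT, it labels the related cysteine-pyridoxal phosphate adduct over hours in acid. Yours may differ, so keep the acidified step 1 mixture at room temperature and reinject hourly and next morning. A separate peak that plateaus could allow direct measurement.

If the standard breaks down, or you can't omit pyruvate, try measuring the adduct directly at 210 nm on an aqueous-compatible C18 column, with outsourced LC-MS if feed peaks overlap. Check the old reagent on fresh cysteine before starting.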